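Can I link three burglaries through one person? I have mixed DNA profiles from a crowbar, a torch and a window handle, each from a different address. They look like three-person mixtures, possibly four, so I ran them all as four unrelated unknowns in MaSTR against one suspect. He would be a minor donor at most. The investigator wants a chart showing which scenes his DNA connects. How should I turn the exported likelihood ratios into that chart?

Base every link on the Overall likelihood ratio (LR). Choosing the wrong column could connect him to all three addresses even if he contributed to none.

Each link depends on whether he is in that mixture at all. For N unrelated unknowns, the relevant quantity is:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

Here i is his contributor position and l is the locus. He may take any position, but must hold it across the profile.

This has been labelled "sub-sub-source", which makes the "sub-source" Simple LR tempting. However, Simple does not track position and can be orders of magnitude higher for minor donors. If your items really hold three people, expect four-person runs to give non-contributors Simple LRs above 1, even with good DNA. Their Overall LRs should lie below or close to 1.

Before drawing anything, work through these steps.

1. Verify both definitions for your release, and write "Overall LR" in the chart and report templates.
2. Run known mixtures at the correct count, one below and one above, recording both statistics for donors and non-donors.
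3. Test many simulated non-donors under each model. At most about one in x should reach an LR of x. Investigate values that are persistently above 1.
4. Analyse each item as three and as four people, and flag links that depend on the count. Too few contributors can exclude a real minor or equal donor. Too many can move a real minor's Overall LR about a hundredfold either way, occasionally far more. A steady major does not settle the count.
5. Repeat the runs, looking for agreement within roughly tenfold. Reamplify trace extracts if possible, because dropout can shift an LR by many orders of magnitude.

Then show each item's values separately on the chart. Your local checks matter because evidence on overcounting is sparse, gives no error rate, and does not cover relatives or automatically extend to other programs.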